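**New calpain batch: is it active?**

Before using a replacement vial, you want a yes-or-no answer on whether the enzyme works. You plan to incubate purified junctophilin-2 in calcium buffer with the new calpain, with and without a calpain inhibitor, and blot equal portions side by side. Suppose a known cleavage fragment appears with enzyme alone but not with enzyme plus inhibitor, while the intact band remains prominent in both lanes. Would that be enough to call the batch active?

**Interpretation:** Yes, it would. Blots of junctophilin-2 digests become misleading when you read band strengths as proportions or take an unseen fragment to mean that no cutting occurred. An antibody can display some forms strongly and others faintly despite their sharing its complete epitope. Claims about percent digestion or the main product therefore call for comparison with an antibody-independent method, such as Coomassie staining.

Here, the conclusion rests on a known product being present. The enzyme lane shows that the antibody can detect that fragment, and the inhibitor lane shows that its appearance depends on protease activity. You are comparing the same fragment between conditions. Its strength relative to the intact band has no bearing on a yes-or-no answer, so no stained comparison or calibration is needed.

**Action:** Check that the fragment runs at its expected position, and view both lanes at the same exposure. With the pattern described, file the image under the lot number, mark the batch as active and put it into use.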